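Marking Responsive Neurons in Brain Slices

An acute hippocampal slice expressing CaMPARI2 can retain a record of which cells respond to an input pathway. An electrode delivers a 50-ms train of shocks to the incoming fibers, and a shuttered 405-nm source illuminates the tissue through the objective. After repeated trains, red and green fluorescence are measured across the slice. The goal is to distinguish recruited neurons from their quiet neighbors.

The key setting is the interval between the train and the opening of the shutter. Opening it promptly seems efficient, but CaMPARI2 becomes most convertible some time after a short burst, in slices as in intact fish. Calcium accumulation and a slow change in the protein are the likely causes. Light starting at 250 ms can therefore give poorer, more erratic contrast than the same dose starting at 500-750 ms.

Initially, program a 250-ms exposure to begin 750 ms after train onset. Build up signal over many repetitions, letting calcium return to baseline between them. Give control slices the same trains and dose, but close the shutter just as each train begins. Express the response as log2(R / median control R), with R denoting the red/green ratio.

The suggested interval comes from zebrafish escapes, and not all groups find the same optimum. Calibrate it by comparing 250, 500, 750 and 1,000 ms in separate slices, scoring an area known to receive the input. When contrast disappoints, adjust this interval before raising the power.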